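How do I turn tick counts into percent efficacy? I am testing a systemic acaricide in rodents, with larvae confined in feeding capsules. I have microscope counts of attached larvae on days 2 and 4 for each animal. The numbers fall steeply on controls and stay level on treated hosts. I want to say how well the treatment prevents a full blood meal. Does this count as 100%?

No, not even with a caveat. Report that there was no net detachment from treated hosts and that completed feeding was not measured. A microscope misses many feeders, dead larvae stay attached, and newly visible larvae replace those that leave. Counts can therefore stay level while ticks feed and escape, which makes subtraction flatter the drug.

To get efficacy, repeat the infestation with equal numbers of larvae on about ten treated and ten concurrent control hosts. Cage each separately on wire above water. Search the water twice daily from infestation through day 4, continuing while live larvae are feeding, and tally flat and replete larvae separately. Every control should yield replete ones.

Efficacy is 100 × (C − T) / C, where C and T are mean replete larvae per control and treated host. Keep those larvae about eight weeks and recalculate with molted nymphs. Also state how many hosts yielded survivors and measure each treated host's plasma drug, because one underdosed animal can supply them all.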